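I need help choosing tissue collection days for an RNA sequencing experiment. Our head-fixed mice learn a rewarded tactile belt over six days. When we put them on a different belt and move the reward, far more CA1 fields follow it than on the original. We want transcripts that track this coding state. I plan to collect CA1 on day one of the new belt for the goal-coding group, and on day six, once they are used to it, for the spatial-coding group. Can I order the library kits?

Image a reward move on day six of the second belt before committing to those group labels. You are assuming that familiarity brings spatial coding back, but your pilot changed novelty and environment order together. CA1 can stay mostly goal-referenced in a second environment after equal training. Both sequencing groups could then be goal-coding, and their differing transcripts would be assigned to a switch that never happened.

In an imaging cohort, measure referencing on belt one before any transfer, on first exposure to belt two, and after matching belt one's lap count. Counterbalance the belts, and give mice that remain on belt one the same reward moves.

If the fractions recover toward baseline, your labels are reasonable, although novelty itself will also alter expression. If the bias persists beyond that in controls, compare well-trained second-belt mice with first-belt-only mice matched for total running, and never merge them as familiar.

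This needs a local check because the evidence for persistence is narrow, coming from one tactile-belt setup. Findings vary between labs without a known cause, and the shift can be small in virtual reality.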